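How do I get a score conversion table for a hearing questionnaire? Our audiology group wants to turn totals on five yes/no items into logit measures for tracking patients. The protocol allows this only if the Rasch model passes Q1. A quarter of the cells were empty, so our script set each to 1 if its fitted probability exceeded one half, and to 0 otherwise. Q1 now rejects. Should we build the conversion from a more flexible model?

First put the empty cells back and refit by marginal maximum likelihood, using only what patients actually answered. Judge Q1 from that analysis, allowing for a mild tendency to over-reject, and see whether fully completed questionnaires agree.

Your script replaced a smooth probability curve with a step at one half. No re-estimation makes that distortion disappear, and with a quarter of cells affected it can make a true Rasch model fail more often than not. You have no good reason to switch models yet.

If fit is acceptable, build the conversion from the new difficulties δ. For each total from 1 to 4, find the θ at which the five probabilities 1/(1 + exp(δ − θ)) add up to that total. The table applies to complete forms, and totals of 0 and 5 have no finite solution.

False rejection rates are known for few designs. Estimate yours by simulating from the fit, blanking a quarter of the cells, both randomly and preferentially for poorer hearing, and repeating the analysis.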